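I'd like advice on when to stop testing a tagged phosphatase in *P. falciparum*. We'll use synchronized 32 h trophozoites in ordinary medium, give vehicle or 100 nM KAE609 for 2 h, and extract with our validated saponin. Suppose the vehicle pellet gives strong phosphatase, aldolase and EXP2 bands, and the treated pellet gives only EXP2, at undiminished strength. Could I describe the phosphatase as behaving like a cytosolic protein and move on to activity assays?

The deciding detail is that your phosphatase would itself be missing from the 100 nM pellet. In that case, yes, the ordinary interpretation holds.

That dose causes trouble when a target band remains and someone calls it organellar because aldolase has gone. A cytosolic enzyme can be partly retained at 100 nM and fully released at 1 µM, so such a band needs the higher dose before it is interpreted. You would have no leftover band to misplace, and more drug could not change your conclusion.

Carry out the experiment as planned. Load equal cell equivalents, and put both pellets on one membrane at one exposure. The strong vehicle band shows that you can detect the phosphatase and that saponin alone leaves it in the parasite. Loss of aldolase shows that the drug worked, and steady EXP2 shows that you did not lose the pellet during washing.

If the pattern holds in your usual replicates, report cytosolic behavior from the 100 nM result and start the activity assays.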